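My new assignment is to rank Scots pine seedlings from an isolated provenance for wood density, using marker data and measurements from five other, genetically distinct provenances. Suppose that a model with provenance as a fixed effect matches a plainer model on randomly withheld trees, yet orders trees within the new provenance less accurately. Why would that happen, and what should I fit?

I know this pattern is established for genomic BLUP in strongly structured, densely genotyped switchgrass. Within a population absent from training, a fixed population factor typically lowers the prediction-phenotype correlation by about 0.05, and fixed principal components occasionally lower it by 0.4. Random validation masks that because the tested populations remain in training. Pine may behave differently, but I can't presume it is safe.

I have only untested ideas about the cause. The factor might discard useful information on allele effects. Alternatively, the plain model might merely sort ancestry subgroups better, offering little within a family.

I'll adjust density for trial design, keep genetic differences among provenances, and compute relationships across all trees and seedlings. Since labs disagree in their results, I'll drop each measured provenance from training in turn and compare intercept-only, factor and component models within it, using the same trees and paired intervals. The mean and worst losses can show me harm, though not its mechanism. I'll fix only the intercept unless structure terms consistently do better.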